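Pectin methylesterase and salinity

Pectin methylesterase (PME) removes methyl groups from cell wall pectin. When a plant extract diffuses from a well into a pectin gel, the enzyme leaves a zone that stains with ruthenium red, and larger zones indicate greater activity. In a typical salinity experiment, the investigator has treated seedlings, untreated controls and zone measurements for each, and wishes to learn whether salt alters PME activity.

Extraction separates an enzyme from the ions that regulated it. Because salt appears to stimulate existing PME rather than raise its abundance, both groups can give equal zones on one gel. That comparison measures only extractable activity, and two further measurements are required.

First, vary the salt in the gel itself. Prepare at least three independent extracts in 500 mM KCl, which avoids exposing controls to NaCl. Cast gels of 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0, with or without 100 mM NaCl. Apply every extract to both, using 5 µg protein in equal volumes, alongside boiled controls. Incubate overnight at 37°C, stain, and compare areas within each extract.

Second, examine the walls. Spot hot-water extracts of alcohol-insoluble residue on nitrocellulose, at 5 µg sugar each, and detect de-esterified pectin with antibody 2F4, supported by LM18 or JIM5.

Stimulation in the gel, steady extractable activity and greater wall de-esterification together support activation in the plant, though they do not prove it.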